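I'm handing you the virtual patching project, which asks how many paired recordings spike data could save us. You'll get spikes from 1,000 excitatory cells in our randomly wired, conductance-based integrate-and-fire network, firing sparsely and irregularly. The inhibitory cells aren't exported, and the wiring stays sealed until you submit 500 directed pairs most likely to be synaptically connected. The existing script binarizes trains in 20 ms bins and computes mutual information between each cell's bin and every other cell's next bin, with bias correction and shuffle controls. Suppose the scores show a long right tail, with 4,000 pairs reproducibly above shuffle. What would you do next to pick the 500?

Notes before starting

I have about a million directed pairs, 4,000 of them above shuffle, and room for 500. Taking the highest scores would be easy, provided a higher score really means a likelier synapse. Sampling noise doesn't worry me much, because the tail reproduces, and bias correction with shuffles should handle spurious information from sparse counts. Chains through an intermediate excitatory cell should also be minor, since two weak transmission probabilities multiply into a much weaker one.

Shared input is harder to dismiss. Unconnected cells can receive the same excitation, the same inhibition and the same population fluctuations. That dependence is real, so it will beat a shuffle every time. I can't condition on inhibitory cells I don't have, and mutual information doesn't even tell me whether the target's firing went up or down.

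The bins make this worse. Comparing one bin with the next suits an influence that takes roughly a bin to arrive, but an excitatory synapse in this kind of model probably acts within a few milliseconds. With a 3 ms lag, only about 15 percent of causal spike pairs would straddle a 20 ms boundary. The script would discard the rest while keeping slow shared fluctuations. True connections may therefore lie outside the 4,000, and reranking only those would inherit the loss.

Fine timing should separate the explanations. A synapse ought to produce a sharp excess on one side of zero after a short delay, while common input should usually give a broader hump spanning zero.

I'll return to the raw spike times and compute cross-correlograms at about 1 ms resolution for all pairs, subtracting a jittered baseline to remove slow covariation. I'll read the latency window from the clearest asymmetric peaks, rank directed pairs by their positive excess in that window relative to its counting noise, and submit the top 500. Hidden common input may still contribute some false entries, but I think this is very likely to beat the existing ranking.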